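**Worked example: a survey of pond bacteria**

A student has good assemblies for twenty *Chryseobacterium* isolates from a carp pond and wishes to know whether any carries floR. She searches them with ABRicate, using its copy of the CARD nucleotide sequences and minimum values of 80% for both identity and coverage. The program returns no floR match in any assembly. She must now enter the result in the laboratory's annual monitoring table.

Genuine resistance genes often differ slightly from their database references. This matters in CARD's own program, RGI, where a few substitutions can drop a complete gene below a tight bitscore cutoff and into the unreported Loose category. The student, however, used ABRicate, which borrows CARD's sequences without applying those cutoffs. It selects matches by identity and coverage, so a full-length, nearly identical floR would have appeared. There is no hidden Loose tier to recover. She should enter "floR not detected", together with her thresholds and the program and database versions.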